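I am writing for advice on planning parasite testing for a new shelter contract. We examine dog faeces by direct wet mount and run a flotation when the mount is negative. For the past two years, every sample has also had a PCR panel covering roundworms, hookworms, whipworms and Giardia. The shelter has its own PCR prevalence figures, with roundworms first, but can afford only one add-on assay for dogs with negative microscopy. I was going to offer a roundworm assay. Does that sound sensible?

Choose the assay by how often each parasite occurs multiplied by how often it escapes both examinations. Roundworm eggs are usually plentiful and conspicuous, whereas Giardia cysts are small and shed intermittently. Differences like these can overturn the prevalence ranking.

1. Link each sample's wet mount, flotation and PCR results, leaving out controls and proficiency samples. Use the first recorded readings, because a mount reread after a positive flotation will make the first step look better than it was.

2. For each parasite, sort the PCR-positive samples into those found on the mount (D), those found only on flotation (F), and those found on neither (M). Keep the worms separate, since pooling could hide one that is often missed.

3. Calculate the flotation rescue rate, F/(F+M), for each parasite. This tells you where the second examination helps and where it adds little.

4. Calculate each double-miss rate, M/(D+F+M), and each parasite's share of all double misses. Give these your closest attention. A single sensitivity for microscopy mostly reflects the common parasites and cannot answer your question.

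5. Multiply each double-miss rate by that parasite's prevalence at the shelter. Divide each product by their sum to forecast the mix of overlooked infections there.

6. Reconcile the counts. For each parasite, the rescued, twice-missed and PCR-negative samples among the negative mounts must add up to all eligible negative mounts. List separately any mixed infections for which flotation was skipped because the mount showed another parasite.

7. Put confidence intervals on the rates, and gather more records if the leading candidates cannot be separated.

Offer the assay for whichever parasite leads in step 5. Your rates may not transfer if the shelter's dogs are younger or carry different burdens, so check the forecast by running the full panel on an initial batch of their microscopy-negative samples.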